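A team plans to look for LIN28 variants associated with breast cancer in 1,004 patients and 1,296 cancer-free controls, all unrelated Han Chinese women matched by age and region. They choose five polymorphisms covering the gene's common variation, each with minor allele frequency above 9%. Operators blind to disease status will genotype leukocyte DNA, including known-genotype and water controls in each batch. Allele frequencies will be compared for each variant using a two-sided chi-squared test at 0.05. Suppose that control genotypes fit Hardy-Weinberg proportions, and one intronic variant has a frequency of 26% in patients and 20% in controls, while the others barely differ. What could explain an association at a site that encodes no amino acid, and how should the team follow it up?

It helps to put the signal beside the noise first. You have 2,008 patient alleles and 2,592 control alleles, so the standard error of the frequency difference is roughly 1.2 percentage points. Your six-point gap is about 4.8 standard errors, giving a P value of roughly one or two in a million and an allelic odds ratio near 1.4.

Five tests do raise the chance of some false positive to as much as about 23%. However, correcting for them only moves the threshold to 0.01, which this result passes several thousandfold. Multiple testing is therefore a poor explanation.

Ancestry differences could also shift frequencies, but six points is a large gap to leave between region-matched Han Chinese groups. Even subpopulations differing by twenty points would need a thirty-point imbalance in their representation. That is unlikely here, and ancestry markers can check it.

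I would treat this as a credible association with the locus. Because you chose variants to cover common variation, the likeliest explanation is that this one is inherited alongside a functional variant, perhaps in a promoter, enhancer or 3′UTR microRNA site. It could also act directly by changing an intronic enhancer or splicing. The other four can stay flat if they tag different haplotypes. Replicate it in an independent cohort, expecting a somewhat smaller effect, then sequence and fine-map the linked region, including neighbouring genes. Test the leading candidates for allele-specific LIN28 expression or splicing in breast tissue, followed by reporter assays or single-base editing.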